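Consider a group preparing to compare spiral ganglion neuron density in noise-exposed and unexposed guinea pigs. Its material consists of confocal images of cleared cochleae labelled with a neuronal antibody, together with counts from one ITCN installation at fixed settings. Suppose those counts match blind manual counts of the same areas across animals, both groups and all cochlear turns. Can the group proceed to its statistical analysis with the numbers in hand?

It can. The reason to pause over an ITCN count is that two downloads carry that name. In confocal images of cleared guinea pig cochleae viewed by autofluorescence, without a neuron-specific stain, the ImageJ-website download, which lacks a threshold setting, finds on average about 1.6 neurons for each one a person counts. The UC Santa Barbara download at threshold 0.1 is close to manual counting on average, and is the one to use for such material.

Those figures are not established for antibody-labelled tissue. When the stain differs, the way to judge the counter is to compare it with blind manual counts of the same areas in a subset spanning animals and turns. Inflation shows up as an automated-to-manual ratio consistently well above 1. This group already has that comparison, and its counts agree, in exposed and unexposed ears alike. Evidence from its own images answers the question.

The analysis therefore follows the ordinary course.

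1. Keep the existing counts. Recounting is unnecessary, and scaling them down would spoil numbers that already match manual ones.
2. Process any remaining images with the same installation and settings, since the agreement belongs to that procedure.
3. Divide each count by the area sampled to obtain density, and summarise the values for each animal.
4. Compare the exposed and unexposed groups as planned, treating the animal as the independent unit.
5. In the methods, give the source and version of the plug-in, its threshold or the absence of that setting, and the manual comparison. Readers need these to relate the numbers to their own, because the name ITCN alone does not identify a procedure.

The group should take its present counts straight into the statistics.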